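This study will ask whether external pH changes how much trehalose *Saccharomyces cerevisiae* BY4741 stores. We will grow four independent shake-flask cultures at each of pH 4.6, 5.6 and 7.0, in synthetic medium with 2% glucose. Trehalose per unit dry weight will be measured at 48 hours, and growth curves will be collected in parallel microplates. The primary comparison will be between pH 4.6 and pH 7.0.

All cultures will receive 2.5 g/L ammonium sulfate plus 2.5 g/L urea as their nitrogen source, with one-tenth-strength citrate-phosphate buffer. This keeps the groups apart in pH while allowing normal growth.

Ordinary ammonium sulfate medium falls to about pH 3.5 within two days, so the starting values would not describe the cells we harvest. Stronger buffer would confound the primary comparison, because even about 35 mM citrate-phosphate causes a long lag at pH 7. Unbuffered urea-only medium also gives a long lag, and its pH drifts upward. Tris will not be used, since even at 100 mM it lets the mixture fall from pH 7 to nearly 5.

The work will proceed as follows.

1. Each liter will contain 1.7 g yeast nitrogen base without amino acids or ammonium sulfate, 20 g glucose, the drop-out supplement and both nitrogen sources.
2. From 1 M stocks of Na₂HPO₄ and citric acid, respectively, we will add 9.4 and 5.3 mL per liter for pH 4.6, 11.6 and 4.2 mL for pH 5.6, and 16.5 and 1.8 mL for pH 7.0.
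3. Each medium will be adjusted to its target with either stock and filter-sterilized, because heat decomposes urea.
4. Flasks and plates will be inoculated at a common density, and lag and growth rate will be estimated from the plate curves.
5. Supernatant pH will be recorded for every flask at harvest. We expect a fall of one or two tenths in the acidic groups and up to half a unit in the neutral group.

The analysis will treat each flask as one replicate and estimate the difference in mean trehalose with a 95% confidence interval. We will report that difference alongside the starting and harvest pH of each group, and interpret it as applying to those measured ranges.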